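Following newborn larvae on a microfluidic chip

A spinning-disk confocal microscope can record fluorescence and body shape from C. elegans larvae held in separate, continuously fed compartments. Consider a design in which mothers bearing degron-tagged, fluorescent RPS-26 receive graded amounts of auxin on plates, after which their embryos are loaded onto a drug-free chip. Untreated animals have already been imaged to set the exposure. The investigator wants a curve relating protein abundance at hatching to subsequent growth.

Such a curve requires hatchlings that actually differ in protein content, and neither fine dose spacing nor better optics guarantees this. If TIR1 is expressed from *gld-1p*, every group up to 1 mM auxin may hatch with normal levels. The flat result would then say nothing about whether growth depends on the protein.

The driver is therefore fixed before the gradient is designed. Use homozygous *sun-1p::TIR1*, whose expression spans the germline and early embryo. Center the series on 250 µM, applied for 24 hours from L4 at 25°C, and include the same strain without auxin. For each hatchling, sum the background-corrected signal through the stack, divide by body volume, and express it relative to controls. Anticipate a reduction of little more than a tenth at the central dose.

Estimate growth as d(ln V)/dt, where V is volume, approximately 2.5-6 hours after hatching. Later windows lose the contrast because larvae restore the protein during L1. Since the driver preference is only thinly established, confirm depletion in a pilot batch before filling the chip.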